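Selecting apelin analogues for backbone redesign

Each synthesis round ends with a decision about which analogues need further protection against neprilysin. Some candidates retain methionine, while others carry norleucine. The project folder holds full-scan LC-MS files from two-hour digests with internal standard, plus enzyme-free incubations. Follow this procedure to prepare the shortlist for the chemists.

1. Extract each candidate's unmodified, +16 and +32 Da full-length signals. Methionine oxidation can nearly halve the original peak, sending a resistant analogue for needless redesign.
2. Total these areas, divide by the internal standard, and normalize to time zero, because oxidized chains are still uncut.
3. Take oxidation values from the digests themselves, as enzyme-free incubations may not reproduce them.
4. Shortlist candidates whose totals fall while fragments accumulate, since backbone protection addresses cleavage.
5. Flag heavily oxidized candidates for potency testing, because surviving the protease does not guarantee activity.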